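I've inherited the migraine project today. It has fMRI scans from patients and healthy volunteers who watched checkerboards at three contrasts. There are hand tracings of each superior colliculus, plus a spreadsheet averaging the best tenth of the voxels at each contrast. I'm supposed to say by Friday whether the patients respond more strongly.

Those averages rest on very few voxels, and the tracing decides which are eligible. I can't assume its influence cancels between groups. The warning comes from limited tinnitus evidence, so I'll check here.

First I'll confirm the tracings were blinded, then substitute an atlas outline without changing the selection rule, since the boundary probably matters most. Next I'll repeat both with one F-selected voxel set across contrasts. I'll test whether traced minus atlas amplitude differs between groups. Unless the migraine effect keeps its direction and rough size across outlines, Friday's answer is that it depends on the method.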